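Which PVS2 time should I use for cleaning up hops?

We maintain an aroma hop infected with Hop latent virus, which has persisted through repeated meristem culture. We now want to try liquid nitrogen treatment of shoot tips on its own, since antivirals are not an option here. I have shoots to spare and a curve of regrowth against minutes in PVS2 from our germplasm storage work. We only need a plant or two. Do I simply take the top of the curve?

Taking the peak is standard for storage, but it probably rescues infected cells beside the meristem as well. Go far out on the long side, to where roughly 3–5% of frozen tips produce real shoots. Brief soaks, moderately long soaks and long soaks without freezing can all be expected to leave a stubborn virus in place.

Condition 1 mm apical tips in sucrose, using 0.3 M for 24 hours and 0.7 M for 16. Try 120, 135 and 150 minutes of PVS2 at 22°C, followed by an hour on foil in liquid nitrogen. Rewarm in 40°C, 1.2 M sucrose and leave for 20 minutes at room temperature. After a night on 0.6 M sucrose, start recovery with a week of darkness.

At your chosen time, ln(0.05)/ln(1−y) tips give a 95% chance of success, with y being clean plants per tip. Guessing 1.5% means about 200, so cut more.

This has only slender support, from potato. Check each hop by RT-qPCR at three months and recheck negatives after another three under glass.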